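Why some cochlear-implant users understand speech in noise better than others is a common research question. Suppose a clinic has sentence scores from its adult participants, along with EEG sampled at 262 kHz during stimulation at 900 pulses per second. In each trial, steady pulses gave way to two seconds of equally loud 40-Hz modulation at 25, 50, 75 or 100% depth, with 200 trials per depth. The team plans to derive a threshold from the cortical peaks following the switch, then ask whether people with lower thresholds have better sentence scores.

The correlation depends chiefly on which response supplies the thresholds. In implant users, the cortical change response usually disappears below full depth even when modulation remains encoded. Fitted thresholds would be inflated or missing, and their relation to speech would be uninterpretable. Use the 40-Hz steady-state response from the modulated part of the same trials, which requires phase-locking to the envelope.

First, select the mastoid opposite the implant, referenced to Cz. Check that each pulse's artifact ends before the next pulse. In the unfiltered data, draw a straight line from 100 µs before each onset to 900 µs after.

Second, establish that the remainder is neural, since artifact could make a poor encoder look excellent. Bring each participant back for about five minutes each of full-depth modulation at 34, 37, 40 and 43 Hz. Regress unwrapped phase lag in degrees on frequency, and divide the slope by 360 to obtain latency in seconds. Neural activity gives 30–50 ms and artifact almost zero. Phase should also agree across depths without being pinned at 0° or 180°. List contaminated participants as unmeasurable.

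Third, discard the 5% of segments with the greatest peak-to-peak amplitude at each depth, and take the complex 40-Hz coefficient of the N that remain. With m and S as the mean and covariance of the real and imaginary parts, calculate T² = N·mᵀS⁻¹m. Accept a response when F = (N−2)T²/[2(N−1)], on 2 and N−2 degrees of freedom, gives p < 0.05. Verify that random halves agree.

Fourth, record each person's shallowest significant depth and noise, SD/√N, flagging failures at deeper modulations. Do not extrapolate from amplitude, which grows little with depth.

Finally, relate these depths to sentence scores with a rank statistic that allows ties, such as Kendall's tau-b. Report people without responses separately, since they may still encode modulation, and check whether noise explains the ranking. These depths are upper bounds that have not been validated against perception, so treat the association as exploratory.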